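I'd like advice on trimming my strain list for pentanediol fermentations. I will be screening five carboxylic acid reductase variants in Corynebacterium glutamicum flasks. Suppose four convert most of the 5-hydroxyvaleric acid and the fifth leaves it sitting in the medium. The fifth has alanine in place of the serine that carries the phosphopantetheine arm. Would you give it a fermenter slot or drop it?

A rushed answer would mistake your fifth variant for a promising slow enzyme. Leftover acid is forgivable when a reductase still works and maintains flask titer, since such a variant can overtake wild type in the fermenter, probably through lower aldehyde exposure. Yours, however, has lost the attachment site for the arm that carries substrate through the reaction. It is inactive, and no change of vessel will restore it. Here the unconverted acid means just what it appears to mean. Discard that variant after the flasks and choose among the other four.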